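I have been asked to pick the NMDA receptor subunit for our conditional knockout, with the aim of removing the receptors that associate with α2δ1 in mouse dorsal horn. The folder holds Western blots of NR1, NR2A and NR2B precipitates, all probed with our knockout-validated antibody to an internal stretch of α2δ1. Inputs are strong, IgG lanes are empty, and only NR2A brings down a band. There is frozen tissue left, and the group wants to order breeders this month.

Before choosing a mouse, I need every precipitate probed with an antibody to the α2 N terminus and confirmed with one to δ1. Our internal antibody could recognize α2δ1 in the input and on NR2A while missing a differently modified pool on NR2B. Knockout validation does not test that. The blank NR1 lane is already a warning, since assembled NR2A receptors contain NR1.

I will repeat the pull-downs, verify bait capture, and divide each reduced eluate among three blots, one per antibody, each with input and IgG precipitate. Gradient gels and 0.2 µm PVDF should retain both α2, at 140–150 kDa, and δ1, about 17 kDa without sugars. My secondaries must avoid comigrating IgG chains. I will image entire lanes and log anything near 75 kDa separately as possibly degraded α2.

Some washed beads will get 10 minutes at 100°C in phosphate buffer, pH 7.7, with 0.5% SDS and 1% β-mercaptoethanol. After cooling, I will add octylthioglucoside to 0.65%, incubate with PNGase F for 18 hours at 37°C beside a mock digest, and probe with both α2 antibodies. A drop to about 100 kDa proves glycosylation. Masking by sugars is only a hypothesis, which would gain support if the missing internal signal returned.

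A subunit counts as associated if N-terminal and δ1 signals reproducibly exceed IgG, whatever the internal antibody shows. A negative requires every probe to be blank despite good capture. Evidence for this antibody discrepancy is limited, so I will check it here by dividing unsaturated internal signal by N-terminal signal for each bait. If the ratios differ, I will reload to equal N-terminal signals to exclude a simple sensitivity difference.

The order can wait. If NR2B also scores positive, deleting NR2A could leave many of the receptors we meant to remove.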